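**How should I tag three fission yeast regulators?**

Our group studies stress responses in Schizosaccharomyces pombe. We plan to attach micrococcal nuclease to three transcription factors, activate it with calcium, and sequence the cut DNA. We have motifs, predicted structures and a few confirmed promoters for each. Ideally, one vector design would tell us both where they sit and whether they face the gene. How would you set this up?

Most people would first put the nuclease on the shortest possible tether, hoping for tight, one-sided cuts. Yet the enzyme has to get from the tagged end to the DNA. Dropping to eight residues can silence a fusion, probably because that end is held too far away. With a long floppy tail, the deletion may accomplish nothing.

Start with roughly 33 largely hydrophilic residues: eight from the vector, followed by 3×FLAG and a few joining residues, all between factor and enzyme. This default rests on a few budding yeast proteins, with length and composition confounded, so check it in pombe. Any shorter construct should run beside the long one for that same factor. Expression without cleavage calls for a longer tether before any verdict on binding.

Next, use your structures to pick the end nearest DNA, which is your best prospect for directionality. An intervening tail or domain may give two-sided cutting, making the other end worth trying.

Stop digestion about 30 seconds after calcium, and use that sample for both locations and orientation. Restrict orientation analysis to motif matches with p < 0.001, as weaker sites may show no bias. Put them on the same motif strand and average fragment ends at each base of a 100 bp window. Multiply by (genome size / mapped fragments), then subtract a free nuclear nuclease control treated likewise.

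Known targets should exceed random regions by very roughly tenfold or more. If they do, compare flanks. Cutting on one side supports oriented binding, but equal cutting does not refute it. Cleavage between two half-sites may simply reflect an accessible spacer.

You can add a 20-minute sample, but confirm its poor-motif peaks by another assay. People disagree about them, and they could be stray cuts in open chromatin near true sites, even after control subtraction. Search and align random sites identically, then compare DNA shape and proximity to strong sites.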